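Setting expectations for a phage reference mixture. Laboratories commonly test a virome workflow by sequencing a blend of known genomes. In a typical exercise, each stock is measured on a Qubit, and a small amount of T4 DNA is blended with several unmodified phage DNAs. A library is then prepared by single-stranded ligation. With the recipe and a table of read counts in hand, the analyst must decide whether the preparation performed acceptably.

Triple the recorded T4 mass, then rescale all masses to sum to 100% before comparing them with reads. A nominal 2% thus becomes nearly 6%. Glucosylated hydroxymethylcytosine apparently suppresses the dye signal, so the recipe understates what was added. Since ligation recovers such DNA reasonably efficiently, an excess of about two- to three-and-a-half-fold need not indicate a faulty library. Drastic depletion is characteristic of multiple displacement amplification instead. The factor comes from limited data; confirm that purified T4 has an absorbance-to-dye concentration ratio about three times that of the unmodified stocks.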